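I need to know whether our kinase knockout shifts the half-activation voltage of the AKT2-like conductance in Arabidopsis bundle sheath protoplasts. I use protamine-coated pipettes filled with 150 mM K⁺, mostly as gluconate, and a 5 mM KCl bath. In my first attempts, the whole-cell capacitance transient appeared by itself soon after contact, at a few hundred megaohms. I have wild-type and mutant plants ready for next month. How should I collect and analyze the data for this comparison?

The usual approach is to wait near −70 mV for the seal to tighten, but in leaf protoplasts that open before reaching a gigaseal, this often produces an inward current that grows until the cell is lost. Your comparison needs cells that remain steady through an entire activation curve, so hold both genotypes at a command of 0 mV.

1. Set 0 mV before touching the cell, because you cannot predict break-in.
2. Stay there while the current falls and levels off, usually within ten minutes. Growing inward current warns of failure.
3. Measure input resistance and access with small steps. Even a bad seal passes little current near zero.
4. Give one-second commands from +120 to −160 mV in 20 mV steps, each followed by a 30 ms ramp from +70 to −70 mV. These brief negative excursions are tolerated.
5. Rest at 0 mV for 20–30 seconds after every sweep.
6. Leave leak subtraction off. Most of the conductance can be active at this hold, so subtraction would remove signal. The positive steps close the channels.
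7. Correct voltages for your junction potential. With solutions like yours, a zero command may mean about −23 mV.
8. Confirm that each ramp is linear, and divide its slope by membrane area to get G.

Fit each cell to G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]), where V is the corrected step voltage, G_b the background including leak, G_max the plateau, and z the gating charge. Compare the half-activation voltages, V½, between genotypes. Also check where the ramps cross, since reversal well positive of the K⁺ equilibrium potential means other ions contribute.

This holding advice comes from one laboratory's experience, with no established mechanism or voltage threshold. Log losses for each genotype, and compare drift and survival in pilot cells before adopting a more negative hold.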